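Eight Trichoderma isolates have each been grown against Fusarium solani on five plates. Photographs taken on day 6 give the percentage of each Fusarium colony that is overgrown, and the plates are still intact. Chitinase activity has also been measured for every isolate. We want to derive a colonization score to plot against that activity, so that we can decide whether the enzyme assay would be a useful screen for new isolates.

The percentages describe area, whereas a fungus occupies volume. Roughly, Trichoderma amount = visible area × amount per unit area + growth hidden elsewhere. A photograph supplies only the area. Denser mycelium raises the second quantity, and invasion along the agar beneath the host raises the third. Either could obscure a relationship with chitinase.

To capture all three, harvest everything inside the Fusarium outline, down to the agar. Weigh, freeze and homogenize each harvest, then extract a weighed portion. Run absolute qPCR with Trichoderma-specific primers whose target has equal copy number across isolates.

Each cycle multiplies the target by a nearly constant factor, so known standards follow Cq = a + b × log10(copies). A reaction therefore contains N = 10^((Cq − a)/b) copies. Undoing each sampling step gives:

Copies per colony = N × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass).

Plot each isolate's mean log10 total against its chitinase activity. Note sporulation, since spores also contribute DNA, and remember that a correlation would not prove parasitism.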